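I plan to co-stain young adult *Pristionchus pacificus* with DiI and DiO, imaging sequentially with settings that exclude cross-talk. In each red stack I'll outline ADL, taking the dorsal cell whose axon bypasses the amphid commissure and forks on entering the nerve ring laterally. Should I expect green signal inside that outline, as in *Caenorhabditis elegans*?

Bleed-through would be most people's worry, but your settings exclude it. Naming stained cells in a second species also gives pause, because a label can select different cells while keeping its familiar arrangement. Here the dorsal DiI trio mimics ASK, ADL, ASI but is most likely ADF, ASK, ADL, beginning with a cell that has two cilia on a bulbous base. Someone taking the middle cell for ADL would find it DiO-negative.

That mistake requires a name inferred from the dye pattern, though. Yours comes from an axon route unique to ADL, and DiI merely makes it visible. ADL takes up DiO in this species, so expect green signal within your outline, at the rear of the trio, and go ahead.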